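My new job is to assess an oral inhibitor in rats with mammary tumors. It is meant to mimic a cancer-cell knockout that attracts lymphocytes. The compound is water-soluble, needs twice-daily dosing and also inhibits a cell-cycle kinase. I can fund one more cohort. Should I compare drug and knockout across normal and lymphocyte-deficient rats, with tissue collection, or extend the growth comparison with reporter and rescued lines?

What strikes me is that the edit stays inside the graft, while the compound travels everywhere. Widening an intervention gives it new ways to reach an endpoint, including ways that undermine the original one. This compound might slow both cancer cells and lymphocyte precursors, and I would mistake smaller tumors for stronger immunity.

Would rescue protect me? It doesn't with acriflavine in mouse lung tumors. That drug can match Ago2 deletion on growth and satisfy reporter, knockout, rescue and weight controls, yet halve the leukocytes that deletion triples. Unlike deletion, it can also work without T and B cells. Its cause is uncertain and reports conflict, so for my rats this is only a suspicion to test.

I'll take the first design. I'll count CD45+ cells per milligram around day five and later, and test whether each intervention's effect on log volume depends on the host. If counts fall, I'll examine blood, spleen and treated knockout tumors. Unless the drug matches the knockout in both infiltration and lymphocyte dependence, my mechanistic claims will rest on the genetics.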